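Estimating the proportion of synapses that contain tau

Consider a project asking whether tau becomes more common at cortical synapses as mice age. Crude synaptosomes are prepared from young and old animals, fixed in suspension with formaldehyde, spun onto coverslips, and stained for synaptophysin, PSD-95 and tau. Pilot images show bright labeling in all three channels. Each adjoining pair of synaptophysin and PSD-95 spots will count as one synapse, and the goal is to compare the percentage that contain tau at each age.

This percentage is meaningful only if each pair belonged together in the brain. Formaldehyde clumps suspended synaptosomes even when fixation is brief, cold and followed by glycine, probably because its reversible reactions cannot be fully quenched. Unrelated particles can then pass for a synapse and borrow a neighbor's tau. Discarding large clumps leaves these small pairs and may bias the sample.

Prepare new material with ethylene glycol bis(succinimidyl succinate), or EGS, whose leftover reactive groups can be permanently inactivated. Minimize pelleting and delays throughout, because unfixed synaptosomes also aggregate.

1. Coat ethanol-rinsed coverslips with 1% 3-aminopropyltriethoxysilane for 20 minutes at 60°C. Wash three times in water and dry.
2. Resuspend the sample in ice-cold PBS and pass it once through a 27-gauge needle. Exclude Tris and other amines, which consume EGS.
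3. Prepare fresh 100 mM EGS in dry DMSO, add it to 2–2.5 mM, and incubate for 10 minutes.
4. Quench for 30 minutes at 4°C with 50 mM glycine, pH 7.0.
5. Leave the suspension on the coverslips for one hour, then rinse twice with PBS. The negative particles bind the positive glass without centrifugation or crosslinking.
6. Permeabilize with 0.05% Triton X-100 for 10 minutes, block and stain. All three targets can be stained after EGS, but validate your antibodies.

The evidence for improved dispersion is qualitative, so run three controls at both ages. First, confirm in brightfield that particle sizes match an unfixed aliquot at equal density. Second, use a dilution series to choose a loading with few chance neighbors, suspecting false pairs if pairing rises with loading. Third, mix separately dyed aliquots before processing and count two-color particles. Only this last control reveals aggregation during handling, and it misses same-color pairs. If aggregation differs between the ages, resolve that before attributing a difference in tau to aging.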